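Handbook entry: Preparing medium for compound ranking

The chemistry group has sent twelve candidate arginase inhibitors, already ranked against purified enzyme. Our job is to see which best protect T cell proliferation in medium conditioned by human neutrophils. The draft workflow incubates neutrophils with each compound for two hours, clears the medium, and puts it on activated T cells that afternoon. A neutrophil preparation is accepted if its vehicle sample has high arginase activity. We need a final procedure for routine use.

Lengthen the conditioning before screening anything. Two-hour medium is likely to boost proliferation even with vehicle alone, leaving no suppression for a compound to prevent. Neutrophils shed a small stimulatory factor almost immediately, but arginase takes roughly 48 to 72 hours to gain the upper hand. Good inhibitors could therefore look inactive.

1. Find when the medium turns suppressive. Sample at half an hour and at one, two and three days, across 0.25 to 5 million neutrophils/ml. The expected timing has little independent support and applies to 150 µM arginine with dialyzed serum, so establish it in your own medium.
2. Fix a condition that suppresses reliably. A sensible starting point is 72 hours at 2.5 million cells/ml, since sparse cultures may fail even after three days.
3. Add candidates, vehicle or the reference inhibitor, 1 mM nor-NOHA, at seeding. They must be present while arginine is being destroyed.
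4. Run compound-only and arginine-free controls to distinguish direct drug effects from starvation.
5. Activate T cells for 48 hours and label with thymidine for another 16. Divide by that donor's activated medium control so that runs can be compared.
6. Accept preparations whose vehicle sample shows low arginine at harvest and suppressed proliferation. Enzyme activity is a poor criterion because it is measured under optimized conditions and can be high in stimulatory medium. Measure arginine again at the end, remembering that growing T cells use it too.
7. Score each candidate as its ratio minus the vehicle ratio. Do not cap recovery at the medium control, because blocking arginase uncovers stimulation that can reach many times that level.
8. Confirm hits by dye dilution, and add 500 to 1,000 µM arginine to vehicle supernatant. A similar overshoot shows that the extra growth needs no stimulatory action by the compound. Check complete serum before quoting fold changes more widely.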